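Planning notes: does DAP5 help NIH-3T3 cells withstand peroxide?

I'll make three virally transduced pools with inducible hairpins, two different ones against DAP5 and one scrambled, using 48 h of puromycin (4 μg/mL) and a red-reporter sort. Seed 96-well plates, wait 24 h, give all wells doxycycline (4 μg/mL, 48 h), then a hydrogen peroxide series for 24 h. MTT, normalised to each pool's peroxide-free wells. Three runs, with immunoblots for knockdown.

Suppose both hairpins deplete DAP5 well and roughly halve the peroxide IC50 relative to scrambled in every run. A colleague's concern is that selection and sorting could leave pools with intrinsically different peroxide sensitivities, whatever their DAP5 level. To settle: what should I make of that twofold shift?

I should take the twofold shift as good evidence that DAP5 helps these cells withstand peroxide. Selection and sorting are an unlikely explanation for it.

For those steps to produce the result, they would have to leave both DAP5 pools more sensitive than the scrambled pool, by about the same amount, for reasons unrelated to DAP5. All three pools get the same puromycin treatment and the same sort, so any general effect of that handling is shared. The hairpins are also uninduced at that stage, so apart from slight leakiness there is little for selection to distinguish between the constructs.

Chance differences would be a real worry with single clones, or with pools grown from a handful of survivors. An ordinary transduction and sort gives thousands of founders or more, which averages out integration sites and cell-to-cell differences in antioxidant capacity. The three runs reuse the same pools, so they mainly establish that the assay is reproducible. The stronger argument is that two separately made pools, carrying different hairpins, both lose DAP5 and shift alike. That agreement also makes an off-target effect of either DAP5 hairpin unlikely.

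The comparison is fair at the assay stage too. Every well receives doxycycline, and normalising each pool to its own peroxide-free wells accounts for differences in baseline MTT signal.

I'll go ahead as planned, fit an IC50 for each pool in each run, and report each hairpin's ratio to scrambled, with its spread, beside the immunoblots. If the results come out as supposed, the conclusion will be that depleting DAP5 makes NIH-3T3 cells about twice as sensitive to a 24 h peroxide challenge, as measured by MTT.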